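At a glance, I'd have said that a destroyed gene can't explain a cell line that fails only when warmed, since it's missing at both temperatures. But heat can make a dispensable protein necessary. Searching only for subtly altered essential genes discards those answers, because the filter describes just the familiar kind of case.

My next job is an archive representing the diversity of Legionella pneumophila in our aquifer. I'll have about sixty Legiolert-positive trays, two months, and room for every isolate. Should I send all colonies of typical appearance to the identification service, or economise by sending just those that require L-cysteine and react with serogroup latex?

The cheaper route also makes resemblance to known cases the price of admission, so its survivors can only echo my assumptions. The bench screen would be my variant filter, and unconventional strains my destroyed genes. The aquifer would look more uniform than it might be. Worse, variants can be refiltered, whereas discarded plates are gone.

Some environmental L. pneumophila keep growing feebly without cysteine on subculture and are also negative with serogroup 1 and 2–14 latex. The reason is unknown, as is their frequency here. I'll take the first route, label such isolates presumptive, and request mip qPCR or duplicate MALDI-MS, with one score above 2.00. Whatever either identifies as L. pneumophila goes into the archive, oddities noted.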